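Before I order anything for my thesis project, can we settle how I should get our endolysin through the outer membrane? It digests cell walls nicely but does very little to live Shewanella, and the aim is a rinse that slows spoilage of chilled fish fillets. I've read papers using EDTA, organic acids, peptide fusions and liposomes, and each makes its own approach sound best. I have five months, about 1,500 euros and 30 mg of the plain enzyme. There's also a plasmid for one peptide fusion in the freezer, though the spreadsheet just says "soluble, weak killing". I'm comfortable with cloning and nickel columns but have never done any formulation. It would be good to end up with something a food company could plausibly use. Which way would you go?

I'd use the plain enzyme with citrate, which is cheap, familiar to food companies and needs no formulation experience. Liposomes or new fusions could swallow your five months.

- Spend the first month crossing 0, 5 and 20 mM citrate at pH 5.5 and 6.5 with 0, 10 and 100 µg/mL enzyme. Use 0.5 mM EDTA as your benchmark and fallback.
- Next, test the winners in fish juice at 4 °C, where salts and cold may erase the effect. Try the freezer fusion only if both chelators fail. Its "weak killing" could reflect the assay buffer, so compare Tris and HEPES at pH 7.4 and 8.0 over 12 hours, though it must also work in cold fish juice.
- By month three, treat 10 g fillet pieces, reserving 20 mg of enzyme, and follow odour and iron agar counts for 12 days.

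Always include citrate alone, since a company will need the enzyme's added benefit to justify regulatory approval.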